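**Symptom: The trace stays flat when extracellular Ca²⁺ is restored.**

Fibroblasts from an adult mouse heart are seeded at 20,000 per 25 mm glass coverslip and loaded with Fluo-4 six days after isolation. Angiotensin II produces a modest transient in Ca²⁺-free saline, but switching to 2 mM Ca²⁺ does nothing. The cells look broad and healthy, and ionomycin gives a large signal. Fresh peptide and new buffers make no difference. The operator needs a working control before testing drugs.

Twenty thousand cells on a 25 mm coverslip amount to only about 40 cells/mm². By day six, such scattered cells have usually taken on myofibroblast features, including α-smooth muscle actin (α-SMA). Their store release is weaker, and entry can be undetectable. They still look healthy, and replacing reagents cannot undo the way they grew.

**Confirm the cause.** Count nuclei in a known area and stain a parallel coverslip for α-SMA.

**Correct the next preparation.** Confine the cells so that local density exceeds roughly 300 cells/mm². Divide the attached cell number by πd²/4, where d is the wetted diameter. For 10,000 cells, a 6 mm spot gives about 350 cells/mm², leaving little room for spreading.

1. Culture the non-myocytes from one heart in a 25 cm² flask with 10% serum. Remove unattached material with a medium change at two hours.
2. After 24 hours, detach with about three minutes of trypsin. Wash, count, and adjust to 1,000 cells/µL.
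3. Deposit 10 µL centrally on dry glass as a bead no more than about 6 mm wide.
4. Keep it humidified in the incubator for one to two hours so that it cannot dry, then gently top up with 1–2 mL of medium.
5. Exchange serum for 0.01% bovine serum albumin at least 24 hours ahead of imaging.
6. On days four to six, record from small regions within individual cells, avoiding the edge of the patch.

**Verify the repair.** Expect a short release peak with 100 nM angiotensin II and a lower, lasting rise on Ca²⁺ readdition. Keep density and age equal across drug groups.

**If the fault persists,** run a density series, because the target is approximate and has little independent support. Also consider TGF-β exposure, which raises α-SMA and weakens responses even in crowded cultures.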